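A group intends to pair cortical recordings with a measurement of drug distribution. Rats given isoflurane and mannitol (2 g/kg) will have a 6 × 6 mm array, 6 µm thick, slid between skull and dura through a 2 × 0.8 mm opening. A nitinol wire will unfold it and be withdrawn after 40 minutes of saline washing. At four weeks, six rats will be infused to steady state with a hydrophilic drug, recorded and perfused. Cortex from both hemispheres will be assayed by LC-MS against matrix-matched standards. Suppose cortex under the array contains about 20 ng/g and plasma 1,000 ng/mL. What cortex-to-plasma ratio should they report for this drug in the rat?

The ratio is 20 ng/g divided by 1,000 ng/mL, or 0.02 mL/g. The question is whether cortex under the array represents ordinary cortex.

Insertion or unfolding could injure vessels and open the blood–brain barrier, and a hydrophilic drug would be sensitive to such a leak. However, the array is very thin, lies outside the dura, and has no wire left in it. Acute leakage should have resolved by four weeks, as should any effect of mannitol or the surgical anaesthetic. Substantial inflation would require persistent injury beneath intact dura, which is unlikely. The opposite hemisphere already provides a direct check.

Drug in residual blood also deserves consideration. Cortex contains roughly 1% plasma by volume, which could contribute about 10 ng/g without perfusion. A perfusion removing 90% or more leaves roughly 1 ng/g or less, too little to change the reading. Matrix-matched standards address differences in LC-MS response between tissue and plasma.

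The group should report a steady-state total cortex-to-plasma ratio of about 0.02 mL/g, or 2%, indicating low penetration. The contralateral value, which is expected to be similar, should be given alongside it.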